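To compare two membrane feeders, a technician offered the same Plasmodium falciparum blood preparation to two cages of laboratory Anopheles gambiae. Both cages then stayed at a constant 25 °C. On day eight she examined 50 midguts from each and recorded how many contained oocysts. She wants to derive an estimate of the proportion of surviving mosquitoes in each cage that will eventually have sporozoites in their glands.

Eventual gland prevalence equals the probability of establishing oocysts multiplied by the probability that an established infection reaches the glands. The second factor needs its own estimate above 28 °C, where heat makes many such infections fail, and possibly near the cold limit.

These cages stayed at 25 °C, where virtually all established infections in this pairing succeed. The product therefore reduces to ordinary oocyst prevalence. With x positive midguts, she should report x/50 for each feeder, with a binomial confidence interval, as the fraction expected to be infectious once development finishes.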